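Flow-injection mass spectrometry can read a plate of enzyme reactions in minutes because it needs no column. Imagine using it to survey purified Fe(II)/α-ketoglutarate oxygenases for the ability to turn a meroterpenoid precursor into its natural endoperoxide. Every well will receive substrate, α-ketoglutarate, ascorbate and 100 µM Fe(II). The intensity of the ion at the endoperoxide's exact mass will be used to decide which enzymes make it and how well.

Reading that intensity as endoperoxide could credit a well that contains mostly something else. Rearrangement conserves molecular formula, so the background-corrected signal is

S = aP + bI,

where P and I are the concentrations of peroxide and an isomer, and a and b are their response factors. One measurement cannot determine both concentrations, however accurate the mass.

Now consider what sets their proportions. NvfI with 100 µM FeSO₄ gives a hemiacetal isomer, presumably through cleavage of the peroxide by free Fe(II). Without added iron, its existing metal suffices and the endoperoxide predominates. Both conditions produce S, and related enzymes could behave similarly.

It follows that you must both vary the iron and separate the isomers. Purify the proteins without EDTA, then prepare matched wells with zero and 100 µM added Fe(II), plus a 1 mM EDTA control for metal dependence. Put positive wells through LC–MS and compare retention times with the natural metabolite. Run this survey on the unsupplemented wells, allowing extra iron only for enzymes whose products match under both conditions.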